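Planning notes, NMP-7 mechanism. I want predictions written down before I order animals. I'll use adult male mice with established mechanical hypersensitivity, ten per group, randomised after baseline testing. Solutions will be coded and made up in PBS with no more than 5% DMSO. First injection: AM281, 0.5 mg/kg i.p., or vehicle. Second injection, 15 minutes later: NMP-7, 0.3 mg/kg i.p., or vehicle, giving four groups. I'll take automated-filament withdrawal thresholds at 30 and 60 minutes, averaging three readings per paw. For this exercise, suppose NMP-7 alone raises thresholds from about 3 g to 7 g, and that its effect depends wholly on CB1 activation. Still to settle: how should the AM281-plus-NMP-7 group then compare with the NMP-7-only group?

Your prediction depends on whether AM281 is at the receptors when NMP-7 arrives and is still there when you test. After injection, this small, lipophilic antagonist is absorbed from the peritoneum and enters the nervous system over minutes, so a 15-minute lead is reasonable. Your readings fall 45 and 75 minutes after AM281, within the period in which a single dose would be expected to act.

Could the dose still be too low? It is roughly 0.9 µmol/kg of a brain-penetrant compound with CB1 affinity of around 10 nM. Protein and tissue binding will greatly reduce the free concentration, but 0.5 mg/kg is within the usual range for antagonising CB1 in mice, and it faces a modest dose of NMP-7. Competition could leave a small residual effect. Leaving the whole 4 g rise intact would require very little receptor occupancy, which is unlikely provided the compound is properly dispersed and has not precipitated in the PBS.

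The mouse also loses some of its own cannabinoid tone, and AM281 is an inverse agonist, so thresholds could fall independently of NMP-7. In already hypersensitive animals I would expect that shift to be small, and your AM281-only group measures it directly. All groups receive two injections and the same handling, so brief stress analgesia should not favour one.

Write down that the AM281-plus-NMP-7 group should have clearly lower thresholds than the NMP-7-only group at both 30 and 60 minutes: roughly 3–4 g against 7 g, close to the AM281-only and double-vehicle groups. The formal test is the interaction between treatments, with NMP-7 adding about 4 g after vehicle and little or nothing after AM281. Given your assumption of complete CB1 dependence, this design should show the block.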